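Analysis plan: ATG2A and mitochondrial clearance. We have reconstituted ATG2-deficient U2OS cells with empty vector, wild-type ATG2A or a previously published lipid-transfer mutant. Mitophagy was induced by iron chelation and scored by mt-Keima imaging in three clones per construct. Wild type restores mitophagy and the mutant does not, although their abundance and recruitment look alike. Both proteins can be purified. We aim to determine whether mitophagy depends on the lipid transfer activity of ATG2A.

The conclusion will depend chiefly on whether the mutant still tethers membranes. A correctly recruited protein may fail to capture a second membrane, which could both prevent rescue and reduce transfer in a bulk assay. Such defects have been reported for several ATG2A transfer mutants, but only in one brief, unquantified in vitro observation. Their size, generality and cellular relevance are unknown.

1. We will search for tethering data on our exact mutant, accepting them only if the conditions are relevant to ours.

2. If none exist, we will measure capture of fluorescent liposomes by bead-bound membranes. Mutant and wild type will be titrated side by side and compared below saturation, where a defect can show. A no-protein control will measure unaided binding.

3. We will measure transfer with the same lipids, vesicle sizes and partners, because WIPI4 and membrane-anchored LC3B enhance both activities. Donor liposomes will contain 2% NBD-labelled and 2% rhodamine-labelled lipid. NBD fluorescence will be divided by its value after detergent solubilisation.

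4. On beads, we will correct for the amount of bound donor by calculating R = (NBD signal − bleed-through) / rhodamine signal, then dividing by R without protein. Values above one will indicate dequenching beyond simple binding. If we instead score lipid retained after washing, we will verify that the tether washes off and confirm transfer by dequenching.

5. If tethering is preserved and transfer is lost, we will report that the failed rescue supports a requirement for transfer in mitophagy.

6. If tethering is impaired or cannot be tested, we will report: "The mutated residues are needed for a function beyond targeting. This is consistent with a requirement for lipid transfer, although defective tethering could also explain it." Agreement among clones will not strengthen that wording, and we will not infer that transfer is dispensable.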